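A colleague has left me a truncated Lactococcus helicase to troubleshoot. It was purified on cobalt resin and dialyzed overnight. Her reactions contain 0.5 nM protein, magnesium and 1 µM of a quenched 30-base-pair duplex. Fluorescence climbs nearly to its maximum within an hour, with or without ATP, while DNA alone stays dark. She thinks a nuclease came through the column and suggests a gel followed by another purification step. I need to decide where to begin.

A shortened helicase working without added ATP makes me think of nucleotide retained during purification. That can apparently happen despite overnight dialysis, and it matters when protein is abundant enough for its bound nucleotide to rival or exceed the DNA. In that setting I would compare absorbance ratios at 260 and 280 nm, dialyze longer and see whether the ATP requirement came back.

Here the proportions run the other way. There are two thousand duplexes for each protein molecule, and nearly all of them light up. Even several ATP molecules per subunit could pay for only a tiny fraction of that. Carryover cannot explain this signal, and there is also far too little protein to hold the strands apart by coating them.

Her suggestion therefore stands, since a nuclease can turn over repeatedly without fuel. I will run a reaction time course on a denaturing gel beside untreated substrate and look for shorter labeled products. If I find them, I will add an ion-exchange step and assay the fractions separately for cleavage and ATP-dependent unwinding.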